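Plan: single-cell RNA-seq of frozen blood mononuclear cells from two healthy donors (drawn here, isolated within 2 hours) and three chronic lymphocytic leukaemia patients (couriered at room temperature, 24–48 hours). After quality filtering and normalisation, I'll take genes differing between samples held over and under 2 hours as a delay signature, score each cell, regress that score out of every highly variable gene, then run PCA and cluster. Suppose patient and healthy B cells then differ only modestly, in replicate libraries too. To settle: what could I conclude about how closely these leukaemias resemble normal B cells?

Let's start with where regressing out a score works well, as with cell cycle or handling stress in comparable samples. It relies on the nuisance genes being identified separately from the biology we care about, and on the nuisance varying within each biological group. Do we have either? If we draw our samples in two columns, under and over 2 hours, every healthy donor sits in the first and every patient in the second. Delay and leukaemia are the same comparison.

So our delay signature will contain real responses to a day or two at room temperature, but also the genes that distinguish leukaemic cells from normal ones. Patient samples are usually dominated by the malignant clone, whereas B cells make up roughly a tenth of healthy mononuclear cells, so it will pick up B cell identity too. Could that contamination be minor? It is unlikely, since disease and composition should supply many of the strongest differences.

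Now we score the cells, and patient B cells land at one end. When we regress that score out of every variable gene, we remove whatever tracks it, including disease differences in genes outside the signature. The groups move together whether or not they were alike. Replicate libraries carry the same confounding, so they will reproduce the convergence.

We therefore could not conclude that these leukaemias closely resemble normal B cells. A modest difference is what this correction would be expected to leave, while the uncorrected comparison mixes disease with delay. To separate them, we should split healthy blood, and ideally fresh patient blood, into aliquots processed at once and after 24 and 48 hours, and derive the signature within donor and cell type. Better still, we can compare patient and healthy B cells with matched handling, most simply by holding healthy blood under the courier conditions.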